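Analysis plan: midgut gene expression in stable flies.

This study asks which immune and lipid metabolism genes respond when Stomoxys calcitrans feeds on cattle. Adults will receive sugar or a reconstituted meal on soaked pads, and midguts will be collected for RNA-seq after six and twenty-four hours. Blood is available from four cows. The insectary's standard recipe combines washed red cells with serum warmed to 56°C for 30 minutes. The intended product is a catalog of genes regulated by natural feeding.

Add a matched unheated serum group and make its comparison with sugar the primary analysis. The standard recipe disables heat-sensitive components that a fly would swallow from a cow, so a catalog based on it could omit real responses.

Each cow's serum will be divided, with one half heated as usual and the other kept fresh or promptly frozen. Both will be combined 1:1 with the same washed cells. Complement activity will be checked by hemolysis assay, and any anticoagulant recorded. All three diets will run concurrently, starting with four pools of five midguts per diet and time. Pilot variance will determine final replication.

At each time, we will report log fold changes and confidence intervals, accounting for donor. Unheated versus sugar will define the catalog. Unheated versus heated will quantify the preparation effect. Heated versus sugar will be labeled as the response to processed blood. Key genes will be verified by RT-qPCR.

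Sensitivity to heating is extrapolated from mosquitoes and may not hold here. Any difference will be attributed to heating, since complement is only one of the components altered.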